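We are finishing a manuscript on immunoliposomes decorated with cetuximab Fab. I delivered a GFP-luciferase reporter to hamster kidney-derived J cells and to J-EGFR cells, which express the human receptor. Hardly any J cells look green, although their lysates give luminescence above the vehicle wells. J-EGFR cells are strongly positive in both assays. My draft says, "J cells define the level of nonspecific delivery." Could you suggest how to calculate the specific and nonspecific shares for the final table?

That sentence needs one more experiment, because J cells are not necessarily EGFR-negative. They can stain with an antibody to human EGFR and support weak delivery that cetuximab blocks, probably through hamster EGFR. Cetuximab's failure to bind mouse EGFR does not rule this out.

Think of a possible contribution around a hundredth of the J-EGFR signal. It would be easy to overlook when counting green cells and would scarcely alter your specific signal, but it could inflate your nonspecific figure as much as tenfold or more.

1. Set up vehicle, immunoliposomes, and immunoliposomes plus free cetuximab on both J and J-EGFR cells. Do not omit the blocked J cells, as they test your sentence directly.
2. Preincubate with cetuximab for one hour and keep it in the medium throughout. About 80 µg/mL is a sensible starting point, but titrate until more antibody gives no further inhibition.
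3. Measure luciferase, normalize to cell protein, and subtract the matching line's vehicle reading. This gives U without blocker and B with it.
4. For J-EGFR, tabulate U − B as receptor-dependent delivery, (U − B)/U as the dependent share, and B/U as the background share.
5. Repeat the calculation for J cells. A consistent drop with cetuximab points toward the hamster receptor. J-EGFR minus J measures only the gain from adding human EGFR.
6. Confirm that an isotype antibody leaves delivery intact and that blocked values approach those of liposomes bearing an irrelevant Fab. Stain your J cells, preferably with cetuximab.

The hamster explanation rests on a replicating agent in one lineage and has no genetic confirmation. Your liposomes may have a larger nonspecific share, and naming hamster EGFR definitively would require knockdown or knockout.

If you must submit first, write, "Delivery to J cells was independent of human EGFR and may reflect recognition of endogenous hamster EGFR, nonspecific uptake, or both."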